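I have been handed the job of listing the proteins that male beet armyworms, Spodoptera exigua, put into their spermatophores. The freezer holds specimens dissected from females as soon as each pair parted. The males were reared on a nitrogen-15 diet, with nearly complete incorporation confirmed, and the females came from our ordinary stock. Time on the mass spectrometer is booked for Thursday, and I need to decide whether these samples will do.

My first worry with a dissected spermatophore is that it formed among female secretions, which rinsing may not remove. That matters when her proteins and his look identical. In that case I would separate each pair five minutes into copulation and let the male finish the spermatophore outside her, as this species does.

But only these males carry nitrogen-15. Their peptides will be heavy and hers light, even for proteins that both sexes make. I can read origin from mass, so the dissected samples will do.

I will extract them cold with protease inhibitors, search for both isotopic forms, and list proteins with confidently identified heavy peptides. An unlabeled virgin female tract will show how often the software calls a peptide heavy by mistake. I will also allow semi-tryptic matches, because seminal proteins may already have been cut. I should not credit such cuts to the female, since cleavage can occur in spermatophores finished without her, which points to the male's own proteases.

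No new matings are needed, and Thursday's booking stands.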